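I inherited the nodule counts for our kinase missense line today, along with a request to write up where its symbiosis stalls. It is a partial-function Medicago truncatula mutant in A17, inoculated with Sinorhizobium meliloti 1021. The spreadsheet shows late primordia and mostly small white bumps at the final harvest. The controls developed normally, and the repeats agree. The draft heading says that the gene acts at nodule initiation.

Keeping that heading could pin an early failure on the allele when much of it belongs to this particular pairing. Strain 1021 is a mediocre partner for A17. A plant with weakened signaling can fall days behind with it while wild type looks fine, and that lag can conceal a later job for the gene. The repeats all used the same bacterium, so their agreement cannot settle this.

I'll sow mutant and A17 together and give each either 1021 or the highly compatible S. medicae WSM419, matched for density. Around days 4, 10 and 18, I'll tally primordia, white nodules and pink nodules separately. I need the mutant's shortfall against A17 within each strain, followed by a test of whether those shortfalls differ. With lacZ-marked bacteria I can also inspect infection threads around day 3, since punctual primordia don't guarantee normal infection.

Whatever fails with both partners I can ascribe to the allele in our conditions. Anything that shifts gets labeled strain-dependent. For now, the heading becomes "Primordium formation is delayed with 1021."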